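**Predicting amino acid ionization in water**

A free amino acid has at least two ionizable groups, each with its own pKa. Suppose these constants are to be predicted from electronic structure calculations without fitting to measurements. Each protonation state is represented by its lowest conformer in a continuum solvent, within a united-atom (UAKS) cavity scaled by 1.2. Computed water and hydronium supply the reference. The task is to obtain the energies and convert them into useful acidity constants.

The decisive choice is the solvent model for the final energies. Under these conditions, the customary IEF-PCM yields pKa values that average about two units too high. The older D-PCM removes most of this bias and reduces root-mean-square error by roughly 0.5–1 unit, but only with explicit compensation for escaped charge, the part of the electron density beyond the cavity.

The improvement might reflect a better description of that charge. However, IEF-PCM contains a correction of its own, and the compensation could instead be cancelling an offset from the empirical radii and reference. The following settings should therefore be adopted together.

1. Optimize the lowest conformer of each protonation state, along with water and hydronium, using IEF-PCM and `6-31+G*`.
2. Select a functional and a moderate basis. M06-2X with `6-311++G**` or `6-31++G**` is suitable. The larger `6-311++G(2df,2pd)` usually raises the error, while ωB97X-D reverses the ranking of the two solvent models.
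3. Run Gaussian 09 single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Enter `ICOMP=4`, which activates the compensation, in the additional PCM section with `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`.
4. Repeat those single points for water and hydronium.
5. Form the aqueous free energy difference ΔG = G(base) + G(hydronium) − G(acid) − G(water).
6. Calculate pKa = ΔG/(RT ln 10) − 1.74, where the last term accounts for the concentration of bulk water.

Residual errors are about two units. Side chains fare worse, with arginine and tyrosine remaining too high. The advantage is established for free amino acids in water, and other solutes, solvents or cavities require a comparison of both models on close analogues of known pKa.

IEF-PCM remains suitable when an offset is fitted or a pKa is taken relative to a close analogue of the same charge type. For the unfitted values considered here, use compensated D-PCM.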